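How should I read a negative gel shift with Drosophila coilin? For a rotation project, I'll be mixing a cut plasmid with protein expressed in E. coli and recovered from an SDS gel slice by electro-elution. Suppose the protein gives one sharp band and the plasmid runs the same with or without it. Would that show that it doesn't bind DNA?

No. Bacterial RNA can survive that purification, and it hides fly coilin's slight DNA shift. Before adding plasmid, digest some protein, starting with 0.5 units RNase A and 20 units RNase T1 per 500 ng (37°C, 30 minutes). Compare it with a mock-incubated portion. Include RNases plus plasmid, and digested protein alone, to catch false shifts from RNase A or bacterial DNA. If RNA remains on stained agarose or the protein precipitates, try anion exchange or on-column urea washes with refolding, and recheck. Accept a negative only from soluble coilin with its RNA gone.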